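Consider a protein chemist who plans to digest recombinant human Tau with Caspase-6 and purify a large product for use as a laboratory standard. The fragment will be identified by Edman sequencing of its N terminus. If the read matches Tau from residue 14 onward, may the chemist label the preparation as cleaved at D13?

Align the successive residues with the known Tau sequence, because the starting position identifies the cut. This follows from how the data arise.

Cutting a chain after residue n leaves a downstream fragment with a free amino group on residue n + 1. Edman chemistry removes residues from that end one at a time, and each is identified chromatographically. A run of residues that matches uniquely from position s therefore places the cut after residue s − 1. With s = 14, that residue is D13.

An antibody stain requires a further assumption, namely that signal arises only from the new end. That assumption cannot be made for Tau-C6g in paraffin brain sections, since it stains wild-type mice, whose Tau is thought to lack the epitope. Such staining needs blank epitope-free tissue and successful preadsorption before it counts as cleavage.

Here the end of a purified protein is read chemically, and antibody binding plays no part in the inference. Given a clean read from residue 14, the chemist should label the preparation D13-cleaved Tau.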